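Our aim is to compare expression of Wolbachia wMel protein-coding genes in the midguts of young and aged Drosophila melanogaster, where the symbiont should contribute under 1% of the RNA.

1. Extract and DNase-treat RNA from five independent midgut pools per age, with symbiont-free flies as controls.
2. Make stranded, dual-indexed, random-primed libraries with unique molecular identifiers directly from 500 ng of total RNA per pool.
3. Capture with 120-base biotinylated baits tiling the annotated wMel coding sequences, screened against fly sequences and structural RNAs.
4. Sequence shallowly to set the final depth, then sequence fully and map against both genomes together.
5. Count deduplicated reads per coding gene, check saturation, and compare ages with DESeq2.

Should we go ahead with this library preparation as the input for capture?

The step I pause over is making libraries from total RNA, because most of each library will be fly ribosomal sequence. If Wolbachia supplies 0.1% of the RNA and about 5% of that is messenger, 500 ng contains around 25 pg of target. That is roughly 200 million fragments of 200 bases. Even if only 1% become library molecules, I would expect about two million across some 1,200 genes. A tenfold lower symbiont load would still average over a hundred per gene, although weak transcripts would become sparse.

Next I wonder whether capture can find them against that background. The target would start at about one part in 20,000, so a thousandfold enrichment would bring it to around 5% of reads. Twenty million reads would then give about a million on target. The true enrichment could differ severalfold, but the shallow run will reveal that before the final depth is chosen, and the molecular identifiers will show when further sequencing only returns duplicates.

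Would removing ribosomal RNA first help? It might raise the fraction on target, but it cannot add Wolbachia molecules, and the extra handling would lose some. The baits have already been screened against fly sequences and structural RNAs, so capture does much the same job. Poly(A) selection would discard most bacterial messages, whereas random priming retains them.

I also consider false signal. Bacterial DNA would bind the baits, but the samples are DNase-treated, and substantial carryover would show as reads on both strands. Joint mapping and the symbiont-free controls cover fly reads posing as bacterial ones. Bait efficiency varies between genes, but should largely cancel when each gene is compared with itself across ages. Older guts may carry several times more Wolbachia, which DESeq2 normalization on the wMel counts should absorb as a difference in library size.

I am fairly confident that this input will serve the comparison. Go ahead with the library preparation as written.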